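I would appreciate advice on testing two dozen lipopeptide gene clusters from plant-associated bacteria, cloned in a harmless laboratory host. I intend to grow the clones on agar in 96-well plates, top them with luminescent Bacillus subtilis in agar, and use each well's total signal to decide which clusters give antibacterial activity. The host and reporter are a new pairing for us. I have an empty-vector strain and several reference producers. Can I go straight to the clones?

Run your reference strains first. With an agar top layer, a very active colony can be surrounded by a lit border of survivors, and you would write off its cluster. If such borders arise from hydrophobic compounds moving poorly through agar, lipopeptides could be particularly vulnerable. Suspending the reporter in broth clearly improves accuracy for Staphylococcus aureus, though it does little for Escherichia coli Xen14, so B. subtilis needs its own comparison.

Prepare two matching sets of agar wells containing your reference producers, including one whose antibiotic is hydrophobic, the empty-vector host and a fast-growing nonproducer. Reserve wells for reporter alone and for blanks. Give one set reporter in agar and the other reporter in broth, starting with 100 µL at 5 × 10^5 CFU/mL. Collect totals and images after 24 and 48 hours, and inspect the edges.

Score activity only at or under the blank average plus four standard deviations, and verify it separately, since a neighboring culture can lower light without making an antibiotic. Should broth extinguish the producer wells while both negative strains' wells stay bright, test your clones in broth, three wells each.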